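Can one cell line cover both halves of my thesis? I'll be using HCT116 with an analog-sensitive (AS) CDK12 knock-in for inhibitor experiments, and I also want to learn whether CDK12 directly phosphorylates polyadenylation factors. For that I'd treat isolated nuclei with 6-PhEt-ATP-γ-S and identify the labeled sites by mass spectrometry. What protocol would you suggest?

Most people would use the knock-in as it stands because the inhibitor works, but its nuclear labeling is too weak for mapping. It misses even the Pol II C-terminal domain, so an absent polyadenylation factor would tell you nothing.

Make a derivative that also expresses Flag-CDK12-AS. You get something like four times as many candidate sites, Pol II included. Check the expression increase on a western, and check that cyclin K copurifies with Flag by mass spectrometry.

Incubate its nuclei in hypotonic buffer with 100 µM analog, 2 mM MgCl₂ and 0.5 mM MnCl₂ (30°C, two hours). Enrich thiophosphopeptides from a 1 mg protein digest. Accept sites seen in two biological replicates, unless they also turn up in wild type plus analog or the derivative plus normal ATP.

Overexpression may create false hits, so see which sites decrease in inhibitor-treated cells lacking the construct. Include THZ531, which also blocks the compensating CDK13. More than half won't decrease and will remain open questions. Confirm your favorite factors with purified kinase, and keep the original knock-in for the inhibition half of your thesis.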